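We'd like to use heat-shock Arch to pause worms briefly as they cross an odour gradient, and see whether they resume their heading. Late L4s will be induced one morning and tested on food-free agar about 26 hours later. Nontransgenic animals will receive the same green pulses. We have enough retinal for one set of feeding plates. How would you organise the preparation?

Green light might itself alter steering, but your nontransgenic animals will show that.

The real decision is when to offer a single dose to a target that appears late. Given too soon, a short-lived dose is spent before anything can capture it. If you use your plates only before induction, free retinal will probably be inadequate within about 6 hours, while Arch needs about 12 to become effective in nearly all worms. Essentially none would pause, leaving you no interrupted tracks.

Save the retinal for the time when Arch is present. Grow the larvae on normal food, heat them at 37°C for 30 minutes, and move them straight onto bacteria containing 500 µM retinal. Keep them there, dark and at 20°C, for at least 24 hours. Once loaded, Arch goes on working for a day or more without further feeding, so you can then wash the worms and run them on bare agar.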